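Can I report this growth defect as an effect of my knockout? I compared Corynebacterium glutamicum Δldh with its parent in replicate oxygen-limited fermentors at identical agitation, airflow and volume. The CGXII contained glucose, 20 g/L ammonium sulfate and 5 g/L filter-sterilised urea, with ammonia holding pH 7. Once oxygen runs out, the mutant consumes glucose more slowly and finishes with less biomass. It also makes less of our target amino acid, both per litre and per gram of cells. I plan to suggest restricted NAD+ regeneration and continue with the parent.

The usual approach is to attribute poor Δldh growth to redox balance and move on, and its flaw is that the defect sometimes depends on the medium. That concern arises when urea is left out of fermentor CGXII. Under ammonia control, a strain making less acid receives less nitrogen, and it also goes without the CO2 that urea would release. The mechanism is unsettled, but restoring urea can recover growth and reveal a good producer.

Your vessels already contained the standard 5 g/L, so its omission cannot explain your result. Your reading is reasonable, and you can finish the comparison in the ordinary way.

1. Confirm the deletion and check that lactate has fallen as expected. To attribute the phenotype firmly to the gene, show that complementation restores growth.

2. Plot biomass and glucose for each replicate, marking when oxygen became limiting. Curves that separate after that point fit the loss of a major route for reoxidising NADH. Your matched vessel settings make the oxygen supply comparable.

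3. Report titre and titre divided by dry biomass at the same sampling time, with the spread between runs. A slow grower can hide productive cells, but yours trails on both measures.

4. Calculate yield as product formed divided by glucose consumed, and volumetric productivity as titre divided by elapsed time. Include the organic acids so that readers can see where the carbon went.

5. State that the deletion reduced growth and production under these conditions, and give the full recipe. Describe this as consistent with restricted NAD+ regeneration, since growth curves do not measure redox state directly.

Then take the parent into fed-batch as planned. Nothing you describe calls for a round of medium rescue experiments first.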